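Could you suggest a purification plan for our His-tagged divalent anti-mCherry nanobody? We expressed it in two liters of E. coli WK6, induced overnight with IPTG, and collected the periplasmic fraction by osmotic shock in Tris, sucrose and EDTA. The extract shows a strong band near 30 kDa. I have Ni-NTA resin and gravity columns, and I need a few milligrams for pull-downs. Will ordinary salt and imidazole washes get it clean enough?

Ordinary washes should be enough. They fall short when a nanobody is secreted by methanol-induced Pichia, where a yellow pigment can stay bound to a protein that looks pure on a gel. That situation calls for an on-column wash with the detergent LDAO. Your protein comes from the E. coli periplasm and has never been in Pichia medium, so go ahead with a standard nickel purification.

1. Centrifuge the extract and pass it through a 0.45 µm filter so that debris does not block the column. Keep a little for the gel.
2. Dialyze it thoroughly against PBS in the cold, changing the buffer at least twice. This matters most for your yield, because EDTA from the shock buffer strips nickel from the resin.
3. Equilibrate about 1 mL of Ni-NTA in 20 mM Tris, 150 mM NaCl, pH 8.0. Load the extract slowly and retain the flow-through.
4. Wash with 20 column volumes of that buffer supplemented with 20 mM imidazole. Continue if the absorbance at 280 nm has not yet leveled off.
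5. Elute with the same buffer containing 300 mM imidazole, collecting five or six fractions of one column volume each.
6. Examine the load, flow-through, wash and elution fractions by SDS-PAGE. Pool those dominated by the 30 kDa band. A band around 15 kDa may indicate cleavage of the linker between the two domains.
7. Dialyze or desalt the pool into your storage buffer, and calculate its concentration from the absorbance at 280 nm and the predicted extinction coefficient. Choose PBS if you will couple it to beads through amines, since Tris competes in that reaction.

If substantial host bands or fragments remain, follow with size-exclusion chromatography. Then confirm that a small amount captures mCherry, and freeze the rest in single-use aliquots.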